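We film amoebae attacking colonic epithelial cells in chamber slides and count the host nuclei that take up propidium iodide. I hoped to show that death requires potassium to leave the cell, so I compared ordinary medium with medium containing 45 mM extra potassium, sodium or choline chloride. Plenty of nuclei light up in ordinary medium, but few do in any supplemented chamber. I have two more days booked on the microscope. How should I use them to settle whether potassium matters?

Spend them on lower concentrations. Near 50 mM, sodium and choline salts can suppress much of the killing themselves, and counting nuclei cannot rank treatments that all leave few cells dead.

1. Move to a multiwell imaging plate. Give each chloride at 0, 1.5, 3, 6, 12, 25 and 50 mM added, just before the amoebae. Run potassium sulfate too, at half the molarity.
2. Image matching wells without amoebae, and drop any dose that harms them.
3. Score the dead fraction at about one hour, subtract the matching background and express it as a percentage of killing in ordinary medium.
4. Fit a sigmoid against added cation concentration, letting the bottom plateau vary, to obtain each midpoint (IC50) and its confidence interval.

The deciding result is how far the curves are displaced. Protection is potassium selective if both control IC50s lie convincingly above that of KCl and the sulfate curve tracks KCl. Because the amoebae share the bath, follow up by silencing host potassium channels before attributing the effect to the epithelium.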